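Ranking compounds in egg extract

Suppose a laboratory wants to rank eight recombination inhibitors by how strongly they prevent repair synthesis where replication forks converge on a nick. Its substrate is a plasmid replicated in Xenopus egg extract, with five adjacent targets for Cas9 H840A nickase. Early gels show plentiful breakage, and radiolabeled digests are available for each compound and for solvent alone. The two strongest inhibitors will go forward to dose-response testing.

Repeat the screen on a different substrate before ranking anything. Stacked Cas9 targets can themselves suppress synthesis, probably because Cas9 stays bound, leaving the compounds nothing to inhibit. Preferably, make tandem nicks between tet operators with a nicking endonuclease, purify away the enzyme, and bind Tet repressor to prevent resealing. If Cas9 is essential, use one target and about six replicates, since results are noisy. Measure the collapsed fraction, f. Rank compounds only once the solvent reaction exceeds the no-repair baseline, which is 1 − f/2 of the no-collapse signal, adjusted for replication efficiency.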